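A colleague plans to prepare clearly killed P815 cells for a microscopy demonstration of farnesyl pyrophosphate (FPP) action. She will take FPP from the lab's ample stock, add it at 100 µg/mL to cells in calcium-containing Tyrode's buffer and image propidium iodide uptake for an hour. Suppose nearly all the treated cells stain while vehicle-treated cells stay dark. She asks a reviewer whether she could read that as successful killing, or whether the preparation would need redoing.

A hasty review would reject this preparation because the FPP went straight into a buffer containing calcium, and would send her to repeat a perfectly usable experiment.

The concern has a real basis. These cells need extracellular calcium to die from FPP, but they can require roughly three to six times more lipid in physiological buffer than in plain saline with calcium added at the end. The reason is unresolved. Precipitation might remove some FPP, or saline might make the cells more vulnerable. When lipid is scarce or cells appear resistant, it is sensible to try ten minutes of FPP in calcium-free saline followed by 2 mM CaCl₂, though the delay itself has no proven advantage.

Here the stock is ample, and she needs only obvious death. Direct addition of 60–120 µg/mL in Tyrode's kills P815 cells, and her dose lies within that range. Achieving the same thing with less would add nothing to the demonstration.

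She can proceed in the ordinary way:

1. Wash the cells and resuspend them in standard Tyrode's with propidium iodide. Keep its normal calcium and low potassium, because high potassium delays or blocks death.
2. Put equal numbers of cells into treatment and vehicle wells, and check that few are stained at the start.
3. Add FPP to 100 µg/mL, give the controls the same volume of vehicle, and start timing immediately, since calcium is already present.
4. Image both groups with identical settings for about an hour.
5. Look at the wells in bright field. High FPP concentrations can leave precipitate in Tyrode's, so count stained nuclei within cells and ignore loose particles.

If the treated cells stain and the controls stay dark, she should conclude that FPP killed them under these conditions and use the preparation as it is.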